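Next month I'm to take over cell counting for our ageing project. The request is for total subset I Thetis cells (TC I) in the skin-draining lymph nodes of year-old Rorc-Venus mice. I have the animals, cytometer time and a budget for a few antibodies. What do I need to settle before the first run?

Venus could shortchange me. It misses roughly 40–50% of TC I in two-week-old mesenteric nodes, though the loss in adults isn't established.

So I'll gate live CD45-positive singlets, clear out TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 and Ly6C positives and Siglec-F-high cells, and take everything MHC class II-high and NCAM1-positive. Counting that gate in one sample with and without requiring Venus will reveal how many candidate TC I the reporter would exclude here. My spreadsheet will carry the full count and both Venus fractions.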